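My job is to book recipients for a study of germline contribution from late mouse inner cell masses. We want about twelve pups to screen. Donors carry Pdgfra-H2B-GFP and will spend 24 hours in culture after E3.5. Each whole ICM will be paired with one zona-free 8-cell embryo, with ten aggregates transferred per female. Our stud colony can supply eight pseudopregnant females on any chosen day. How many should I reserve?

A shortage of plugged females is the usual headache, but eight a day gives me room. The weak point in any calculation is treating all pairs as equivalent when one partner has a front and a back. Where such a piece must be enclosed, an epithelium facing away from the enclosing cells can stay exposed, probably because their own epithelium cannot pass over it.

Our ICMs have primitive endoderm on one side. Pairs with that side outward will keep endoderm where trophectoderm should form, and will use up transfer places and implant without producing pups. Any booking based on blastocyst or implantation counts would be too small.

I'll make the schedule conditional on placing endoderm against the blastomeres, epiblast outward. That means reserving the fluorescence stereomicroscope for aggregation day, turning each GFP face to its host in M2 with 300 µg/ml phytohaemagglutinin, and checking again in KSOM. Roughly three in ten such embryos reach term, so twelve pups need about forty transfers. I'll book five females, including one spare, to be at day one of pseudopregnancy the morning after pairing.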